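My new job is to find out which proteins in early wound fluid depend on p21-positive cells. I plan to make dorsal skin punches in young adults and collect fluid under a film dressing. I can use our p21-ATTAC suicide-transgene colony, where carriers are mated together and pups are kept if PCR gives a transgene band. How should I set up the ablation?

This is measurement by subtraction, so it is only as good as the removal. Any cells left behind will keep contributing, and I will credit their output to something else. Anatomists meet this when a small tracer injection misses the earliest-born cortical neurons, which then get put in another class merely for being unlabelled.

For me, surviving cells would keep secreting, and their products would drop off my list. What might leave survivors? A PCR band doesn't distinguish one copy from two, so our colony may hold both. A single 2 mg/kg dose of AP20187 can hold back closure in homozygotes without doing so in heterozygotes, probably because the latter make too little caspase. Other labs' experience is uneven, so I need to verify killing here.

I'll type breeders by genomic qPCR against a known heterozygote and pair homozygotes to supply both drug and vehicle groups. Wound edges can translate stored p21 mRNA by about 90 minutes, so I'll give that dose just before punching, then collect fluid and photographs on days 1–3. In extra animals at 24 hours, I'll stain for p21 protein and count the dermis separately, since spared keratinocytes could hide its depletion.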